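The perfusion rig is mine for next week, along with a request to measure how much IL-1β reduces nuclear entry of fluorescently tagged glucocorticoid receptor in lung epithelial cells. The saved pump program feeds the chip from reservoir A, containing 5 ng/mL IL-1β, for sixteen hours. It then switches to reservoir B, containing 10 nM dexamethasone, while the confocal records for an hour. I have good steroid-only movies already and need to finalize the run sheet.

I should put IL-1β in reservoir B as well, at the same 5 ng/mL. Turning that valve removes cytokine just as a medium change does in a dish. The inhibition appears to depend on earlier exposure together with signaling during the challenge, so the saved program could give normal-looking movies despite a whole night of treatment.

I'll use four channels, with cytokine in neither reservoir, A only, B only, or both. All get steroid from B, with the same flow and switch time. Vehicle and cytokine-only channels will run alongside them. At one hour I'll calculate 100 × nuclear intensity / steroid-only nuclear intensity.

My working expectation is around 70% with cytokine in both reservoirs and near 100% with it in just one. Those figures have a narrow basis, and a tagged receptor under flow may behave differently, so I'll check them across independent chips. Once continuous exposure shows inhibition, I can test persistence by inserting plain medium for different intervals before a cytokine-free steroid challenge.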